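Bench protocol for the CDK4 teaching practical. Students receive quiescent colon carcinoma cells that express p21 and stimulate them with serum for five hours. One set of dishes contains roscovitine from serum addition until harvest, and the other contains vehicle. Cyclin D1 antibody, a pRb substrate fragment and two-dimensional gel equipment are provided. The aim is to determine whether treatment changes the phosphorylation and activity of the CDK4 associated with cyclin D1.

Use the standard cyclin D1 immunoprecipitation and read it directly. Extra captures are needed when p21-rich cells receive palbociclib, which apparently leaves active CDK4 p21-free and should be lost during washing. In that situation, cyclin precipitates retain activity and T172 phosphorylation while p21 precipitates lose both, so one cannot replace the other.

This practical uses sustained roscovitine, which inhibits CDK2, in cells that express p21. That treatment lowers T172 phosphorylation in cyclin precipitates as well. The change is in the recovered protein itself and outlasts the washes.

1. Keep roscovitine present until harvest, because the expected decrease applies to sustained inhibition. Collect both sets together so that stimulation times match.
2. Lyse on ice with protease and phosphatase inhibitors, so that phosphate is not lost during handling.
3. Precipitate cyclin D1 from equal amounts of protein, and include control IgG to measure background.
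4. Wash all samples identically and divide the beads for the kinase reaction, a recovery blot and a two-dimensional gel. All three measurements then describe the same material.
5. Incubate the first portion with ATP and the pRb fragment within the linear range. Subtract background and divide by recovered CDK4, because poor recovery also weakens the signal.
6. On the two-dimensional blot, divide the most acidic CDK4 spot by all CDK4 spots together. This gives the T172-phosphorylated fraction.
7. Compare both ratios with vehicle, and list CDK4 and cyclin D1 recovery alongside them so that changes in complex abundance stay visible.

Report a fall in both ratios as reduced activation of cyclin D1-bound CDK4. No p21 precipitation is required for that conclusion. The expected response rests on qualitative blots from one line, so instructors should try each new cell stock before class.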